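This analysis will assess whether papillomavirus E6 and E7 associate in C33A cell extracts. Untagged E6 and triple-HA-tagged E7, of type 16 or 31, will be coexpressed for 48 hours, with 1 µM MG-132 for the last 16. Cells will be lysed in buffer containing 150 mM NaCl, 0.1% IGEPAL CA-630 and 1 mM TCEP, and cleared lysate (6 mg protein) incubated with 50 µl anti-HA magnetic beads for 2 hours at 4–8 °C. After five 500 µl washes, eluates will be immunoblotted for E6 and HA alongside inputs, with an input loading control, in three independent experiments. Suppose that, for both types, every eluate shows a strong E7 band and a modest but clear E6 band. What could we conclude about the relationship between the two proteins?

Let's draw the routes by which E6 could reach the eluate. The strong HA band tells us that the beads captured E7. E6 could have come along with E7, or it could have stuck to the antibody or bead surface, and both routes give the same band.

How large would that background need to be? We are loading 6 mg of lysate containing overexpressed E6, a protein prone to misfolding and aggregation, after 16 hours of proteasome inhibition. Physiological salt and 0.1% IGEPAL are gentle conditions. Five washes will remove free protein very effectively, but they may leave adsorbed or aggregated E6 behind. Retention of a fraction of a percent of the input could plausibly give a modest, clear band, so the background could be as large as our signal. Inputs and loading controls only show what went in, and seeing the band with both types helps little because the two E6 proteins could share the same stickiness. Nothing described measures E6 recovery without HA-E7.

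If the recovery does depend on E7, we still have a whole extract in the tube. Both proteins bind many cellular partners, and one of those could bridge them. That would still count as association, so it only limits a claim of direct contact.

As it stands, we can say that E6 is recovered on anti-HA beads from coexpressing cells. This is compatible with association, but we cannot distinguish it from background without another sample. For each type, we should express E6 with empty HA vector or an unrelated HA-tagged protein, keep the MG-132, beads and washes identical, and confirm comparable E6 inputs. Clear enrichment with HA-E7 would support association in extracts, whereas similar bands would indicate bead binding. Direct binding would need a test with purified proteins.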